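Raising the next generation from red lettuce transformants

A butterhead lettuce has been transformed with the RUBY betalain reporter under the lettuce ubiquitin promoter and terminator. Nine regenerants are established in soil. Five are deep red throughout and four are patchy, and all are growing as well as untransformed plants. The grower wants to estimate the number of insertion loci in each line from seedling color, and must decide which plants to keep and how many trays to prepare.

An ordinary lettuce gives a thousand or more selfed seeds, but budget only 0–50 from each deep red plant. Strong RUBY expression appears to cause male sterility, even when growth is vigorous and the pollen is yellow. These plants can still serve as mothers, so arrange a pollen supply before they bolt.

1. Sow wild-type lettuce in staggered batches so that some is always in bloom.
2. Starting with the first flowers, wipe its pollen onto the red plants' stigmas and tag those heads. Leave the others to self.
3. Harvest about two weeks later, keeping crossed and selfed seed apart.
4. Count filled seed before preparing trays. Even crossing yields only tens per line.

About 40–50 crossed seedlings distinguish one locus, with half pigmented, from two unlinked loci, with three quarters pigmented. Keep the patchy plants, which usually set seed and can have fully red offspring.

The evidence for this sterility is limited, so compare your tagged and untagged heads. When seed matters more than intense color, use the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator.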